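A bead stuck to a rotary molecular motor ought to draw a circle under the microscope. Yet many beads on working motors draw only a smudge. Measure just the handsome circles, and you throw away many real rotors and can underestimate the motor's speed.

Drug modellers face a similar temptation. They shape receptor models around one compound, then keep those that hold it as the crystal structure does. But a model with an odd pose can be the best at finding other active compounds, possibly because its pocket suits them better.

In both, admission depends on looking like the textbook example, which some good cases don't.

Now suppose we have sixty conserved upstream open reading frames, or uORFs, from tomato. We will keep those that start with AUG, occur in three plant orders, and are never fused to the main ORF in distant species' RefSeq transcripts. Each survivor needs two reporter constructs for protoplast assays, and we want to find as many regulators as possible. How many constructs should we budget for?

Before multiplying by two, look at the word "never". A requirement that allows no exceptions removes every true case belonging to a class with exceptions, and nobody examines the rejects. Our perfect circle is a uORF that is always separate. Our smudge is a regulator whose gene also makes a fused splice variant, so that it resembles a misannotated piece of the main protein. We risk budgeting too little and leaving regulators untested.

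A genuine regulatory uORF can be fused in about a quarter of homologous transcripts, across distant lineages, as in plant S-adenosylmethionine decarboxylase. So collect at least ten transcripts per candidate and calculate the fused fraction. Set aside those at 0.3 or above, a cutoff that keeps the known plant regulatory families. Then budget two constructs for each remaining candidate, including those just below the line, which are unresolved and worth testing.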